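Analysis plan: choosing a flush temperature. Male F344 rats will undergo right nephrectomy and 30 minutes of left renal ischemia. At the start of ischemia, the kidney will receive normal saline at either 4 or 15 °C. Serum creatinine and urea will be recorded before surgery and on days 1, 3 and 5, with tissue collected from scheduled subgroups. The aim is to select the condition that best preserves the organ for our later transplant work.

Temperature alone is the wrong comparison, since saline can be similarly damaging at both settings, with injury more severe and persistent than the mild effect of warm clamping. We will add histidine-tryptophan-ketoglutarate (HTK) preservation solution at both temperatures, plus sham and unflushed clamp groups, holding ischemia time constant. Among flushed animals, we will model day 1 creatinine on fluid, temperature and their interaction. We expect HTK at 4 °C to be the least harmful flush. Because reports conflict, we will verify this, and test saline against clamping alone, using two-sided comparisons and day 3–5 necrosis.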